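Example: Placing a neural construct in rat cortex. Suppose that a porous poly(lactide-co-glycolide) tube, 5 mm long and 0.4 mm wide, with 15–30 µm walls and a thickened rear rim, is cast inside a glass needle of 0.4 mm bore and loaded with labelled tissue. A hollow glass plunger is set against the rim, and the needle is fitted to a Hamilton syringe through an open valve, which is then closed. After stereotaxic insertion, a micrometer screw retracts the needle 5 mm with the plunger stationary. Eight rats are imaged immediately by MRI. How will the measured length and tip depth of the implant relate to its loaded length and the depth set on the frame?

I recognise this as the way stiff implants are left behind by withdrawing a sheath. That relies on the implant sliding freely and bearing the sheath's drag without collapsing, so I wonder whether a thin, porous tube can do the same.

Its wall cross-section is about 0.03 mm², against about 6 mm² touching the glass. Taking a rough crushing strength of 1 MPa, it would need a surface drag of several kilopascals to fail. A casting bonded to dry glass could exceed that, but a wet tube sliding on smooth glass should fall well below it. The rim spreads the plunger's reaction, the bore prevents bowing, and the portion already released feels no needle friction.

Could suction pull it backwards instead? The plunger blocks that movement, and its lumen lets fluid pass forward. With the valve closed, fluid cannot escape back into the syringe. The tube also fills most of the space vacated by the bore.

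I therefore expect essentially straight implants about 5 mm long, with their tips at the depth set on the frame, allowing for any initial recess inside the needle. Discrepancies should be roughly a few tenths of a millimetre at most, reflecting MRI resolution and tissue dimpling, without substantial systematic shortening.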